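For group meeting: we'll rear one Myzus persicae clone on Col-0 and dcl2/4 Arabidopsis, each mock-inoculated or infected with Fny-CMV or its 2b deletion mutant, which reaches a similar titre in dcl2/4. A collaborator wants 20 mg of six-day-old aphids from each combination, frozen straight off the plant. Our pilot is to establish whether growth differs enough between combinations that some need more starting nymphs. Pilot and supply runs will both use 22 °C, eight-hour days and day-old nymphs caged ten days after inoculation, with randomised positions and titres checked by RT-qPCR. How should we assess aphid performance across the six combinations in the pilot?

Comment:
What we need to predict is the mass of six-day-old aphids obtained per nymph we put on a plant. The usual growth assay, weighing day-old nymphs and reweighing them five days later, covers exactly that interval. Fecundity or colony size would mostly describe events after our harvest, so the question is whether anything here makes weighing misleading.

Day-old nymphs weigh only tens of micrograms, which makes individual starting weights noisy, but weighing each cage's cohort together on a microbalance deals with that. Fresh weight also includes water and gut contents, and infection could alter both through its effects on feeding. That would matter if we were claiming differences in tissue growth. Our collaborator wants aphids frozen straight off the plant, however, so fresh weight is precisely the quantity being ordered.

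The plants could be more troublesome, since Fny-CMV may hit dcl2/4 hard, and the 2b mutant should accumulate poorly in Col-0 despite reaching a similar titre to wild-type virus in dcl2/4. Those differences would complicate an explanation of why aphids grow differently, but we only need to know by how much. Both runs share temperature, day length and infection stage, with titres checked, so the same effects should carry over. Any deaths or departures from poor hosts will appear in the number we recover.

Could reproduction blur the harvest? At 22 °C, six-day-old Myzus should mostly be late nymphs or just reaching adulthood, and any early offspring would be too small to confuse with the founders.

We can be fairly sure the standard assay will serve. We'll cage counted, weighed cohorts on replicate plants at the density intended for supply, then count and weigh them at six days old, treating each plant as one replicate. We'll compare mean relative growth rates across the six combinations and divide 20 mg by the recovered mass per starting nymph, rounding up according to the spread between plants.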